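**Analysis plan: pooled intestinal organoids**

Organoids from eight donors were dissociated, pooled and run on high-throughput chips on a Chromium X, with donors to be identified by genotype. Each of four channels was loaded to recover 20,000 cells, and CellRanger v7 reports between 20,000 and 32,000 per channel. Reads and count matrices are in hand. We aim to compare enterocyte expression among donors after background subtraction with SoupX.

Surplus low-UMI barcodes can inflate SoupX's estimate severalfold and cause overcorrection. Channels showing excess calls and a separate low mode in their log-UMI histogram will therefore be reprocessed with `--force-cells=24000`, 20% above target. We will increase this cap if the low mode vanishes, since good cells could be lost. Barcodes below each channel's own trough will then be excluded, unless they carry distinctive markers. SoupX will receive the reclustered cells and the complete raw matrix. Because support for this procedure is limited, we will require similar estimates at neighboring caps before correcting.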